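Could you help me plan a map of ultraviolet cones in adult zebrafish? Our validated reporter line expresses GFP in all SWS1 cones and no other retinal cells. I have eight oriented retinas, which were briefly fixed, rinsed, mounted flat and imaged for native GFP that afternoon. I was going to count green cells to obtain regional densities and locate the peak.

Count the green cells as you intended. Label counts can run low after wholemount in situ hybridization, whose harsh processing apparently removes photoreceptors. Your cones make their own label and were only fixed, rinsed and mounted, so you need no separate retina for densities.

Sample about 200 systematic random sites per retina, aiming for a coefficient of error below 0.1, and add finer sampling near the peak. Divide each count by frame area in mm², smooth with a Gaussian kernel matched to the grid spacing, and report the peak from that map.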